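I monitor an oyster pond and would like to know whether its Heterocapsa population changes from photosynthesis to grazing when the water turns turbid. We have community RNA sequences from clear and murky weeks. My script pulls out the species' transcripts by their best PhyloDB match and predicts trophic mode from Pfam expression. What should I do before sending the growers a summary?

Run the script again with EukProt, after checking that it includes your species, and change nothing else. You recover only transcripts resembling the reference, so the database itself can make a dietary change appear or vanish. Deeper sequencing will not repair that. Then, for each version, sum transcripts per million by KEGG pathway and compare photosynthesis with digestion across clear and murky weeks. Tell the growers a change is predicted only if both versions show it and the pathways point the same way. If they conflict, say the question remains open.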